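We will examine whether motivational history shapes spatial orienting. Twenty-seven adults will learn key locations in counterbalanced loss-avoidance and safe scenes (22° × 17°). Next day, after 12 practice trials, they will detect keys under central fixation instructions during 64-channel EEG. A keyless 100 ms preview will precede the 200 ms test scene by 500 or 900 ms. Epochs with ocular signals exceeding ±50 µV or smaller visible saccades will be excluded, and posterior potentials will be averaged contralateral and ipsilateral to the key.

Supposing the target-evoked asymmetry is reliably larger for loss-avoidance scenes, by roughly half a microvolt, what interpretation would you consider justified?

The signal begins with a lateral key stimulating mainly the opposite visual cortex. That produces an asymmetry even without attention, but counterbalancing gives both conditions the same scenes and key positions across participants, so the purely sensory part should cancel in the comparison.

On reaching the scalp, the signal mixes with the eyes' electrical field. Remembered locations could draw gaze more strongly in loss-avoidance scenes, and ±50 µV alone would admit movements of roughly 3°. However, smaller visible saccades are also removed, probably leaving average condition differences of a few tenths of a degree at most. At roughly 16 µV per degree, with only a few percent reaching posterior sites, these would contribute around a tenth of a microvolt. Explaining the whole effect would take a systematic difference of about a degree or more, which should be evident in the averaged horizontal eye channel. The residual shifts would also barely change the key's retinal position in scenes this large.

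The epoch also inherits activity from the preview. Because the preview contains no key, it cannot supply a sensory response to one, although it can trigger lateralised anticipation. Prestimulus baselining removes any steady offset, and the two intervals smear faster preview responses. A continuing drift could survive, but it would need to differ by half a microvolt shortly after baseline, and would itself reflect memory-guided orienting. Finally, subtracting ipsilateral from contralateral activity leaves behind bilateral effects such as general arousal.

The justified interpretation is that loss-avoidance history enhances spatially selective processing at remembered key locations a day later, consistent with greater attentional priority. An effect around 100 ms would suggest early sensory gain, while a negativity around 200–300 ms would suggest target selection. The result leaves open whether motivation acted by strengthening the memory or by increasing its influence on attention.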